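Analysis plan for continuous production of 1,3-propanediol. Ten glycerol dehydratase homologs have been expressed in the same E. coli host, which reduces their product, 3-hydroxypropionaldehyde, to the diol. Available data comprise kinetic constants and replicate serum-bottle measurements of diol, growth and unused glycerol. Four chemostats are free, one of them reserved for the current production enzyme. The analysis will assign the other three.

Homologs with normal growth and bottle titers near the reference will qualify, regardless of unused glycerol. We will order them by v = kcat × S/(Km + S) across plausible glycerol concentrations, cross-checking kcat/Km. Chemostats will receive the least active qualifier, the highest bottle producer, and one bridging the largest remaining activity gap.

Selecting for speed could overload every culture with reactive aldehyde at fluxes that bottles never reach. A far slower homolog might therefore produce most. Because evidence for this is limited, any advantage must hold in repeat runs.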